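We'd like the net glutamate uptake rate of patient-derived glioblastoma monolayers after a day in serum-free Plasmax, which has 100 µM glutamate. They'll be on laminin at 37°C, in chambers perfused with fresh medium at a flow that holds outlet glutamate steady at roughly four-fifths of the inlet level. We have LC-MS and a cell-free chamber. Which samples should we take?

Measuring a day after the start raises the question of whether the action will already be over. In kidney tubules, for instance, sodium current stimulated by trypsin fades after a few minutes, probably through channel degradation, and a late reading sells it short.

The equivalent for your cells requires a supply that can run out. In ordinary wells they can use up the glutamate in about 3 hours, leaving 21 lean hours and a spent sample that reflects only the feed. Labs report mixed results, so anyone using static wells should check with early samples. Your chambers are continuously replenished, and glutamate remains plentiful even at the outlet.

Simply compare fresh and spent medium at 24 hours. Take the inlet-minus-outlet difference in µM, subtract that of the cell-free chamber, multiply by flow in mL per hour, and divide by mg of protein.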